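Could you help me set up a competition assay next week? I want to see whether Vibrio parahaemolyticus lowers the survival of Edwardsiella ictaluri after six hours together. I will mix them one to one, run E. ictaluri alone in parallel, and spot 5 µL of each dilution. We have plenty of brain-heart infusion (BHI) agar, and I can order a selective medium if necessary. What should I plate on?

Use BHI agar containing 100 U/mL bovine liver catalase for every sample. Without it, E. ictaluri may give patches that you cannot count. Peroxide in the medium is the presumed culprit, so your catalase-positive Vibrio could shelter neighbouring cells on the plate and disguise a real loss.

Add fresh, filter-sterilized enzyme after the autoclaved agar reaches 45–50 °C. A 2,000 U/mg lot takes 50 mg per litre. Pour straight away and refrigerate away from light.

First plate each species separately, since the yellowish E. ictaluri colonies may make selection unnecessary. Include an E. ictaluri series on unsupplemented agar, because the benefit has been seen in only one strain. If Vibrio swamps the spots or looks too similar, use selective agar with catalase and check its recovery against nonselective catalase agar. Plain BHI is an unsafe reference because it may be failing too.

Then run at least three cultures per condition on a single plate batch at 30 °C. Read the next morning and confirm at 48 hours that counts have settled. Multiply mean separate colonies per spot by the dilution factor and by 200 for CFU/mL.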